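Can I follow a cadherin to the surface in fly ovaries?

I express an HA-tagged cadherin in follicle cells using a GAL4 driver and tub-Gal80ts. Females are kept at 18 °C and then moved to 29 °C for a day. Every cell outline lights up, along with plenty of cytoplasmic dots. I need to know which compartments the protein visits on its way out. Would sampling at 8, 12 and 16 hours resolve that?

Try two hours first. By eight hours, old and new molecules may already occupy every stage of the route. Strong staining takes a long induction, but first detection can be much quicker. For Notch in wing discs, a two-hour release from Gal80ts can label lone cells among negative neighbours, with the protein still in perinuclear endoplasmic reticulum (ER).

That guidance is qualitative and is not established for follicle cells or cadherins, so calibrate it yourself. Warm females for two hours and dissect at once, alongside unshifted controls. Examine the follicle layer at high power, from its apical to its basal surface, because a quick overview could miss a few positive cells. Test any perinuclear dots with Calnexin before calling them endosomes. Warm for longer if nothing appears, and for less time if positive cells touch.

Once you have isolated cells with ER signal, return pulsed females to 18 °C and fix groups hourly. Use Golgin84, a membrane marker, Rab5 and Rab7 to establish the order and timing for your protein.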